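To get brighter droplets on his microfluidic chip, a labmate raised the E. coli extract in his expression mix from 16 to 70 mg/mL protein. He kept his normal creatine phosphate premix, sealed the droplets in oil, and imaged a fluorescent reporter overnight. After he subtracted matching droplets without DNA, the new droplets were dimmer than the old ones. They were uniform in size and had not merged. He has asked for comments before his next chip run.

The natural first move is a magnesium sweep, but at this extract concentration magnesium alone is unlikely to restore the signal. A sealed droplet is a tiny batch reaction, and in batch reactions the optimal nucleoside triphosphate (NTP) level increases with extract. His premix was designed for a mixture about four times thinner.

He should make the premix without NTPs and add them separately. The baseline is 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. He should prepare droplets with one, two and three times that amount at both 16 and 70 mg/mL, starting around 14 mM added magnesium. Screening only the thinner mix would mislead him, since high NTPs inhibit it. The magnesium sweep belongs afterward, at the best NTP level.

Dense extract autofluoresces strongly, so he should keep his blanks and check the product on a gel. These amounts are only starting points for droplets, and he should repeat the run on another day. He can hope to regain much of the lost signal, but should not expect droplets much brighter than his originals.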